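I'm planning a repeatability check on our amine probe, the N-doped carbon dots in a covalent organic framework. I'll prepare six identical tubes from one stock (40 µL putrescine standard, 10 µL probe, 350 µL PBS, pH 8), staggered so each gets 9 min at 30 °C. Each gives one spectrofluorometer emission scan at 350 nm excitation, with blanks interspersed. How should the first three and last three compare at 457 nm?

Each tube has the same composition and the same reaction time, so a difference between early and late tubes requires something that changes with running order.

Bleaching by the 350 nm beam is one candidate, since lost fluorescence would look like extra quenching by putrescine. However, each tube is illuminated only for its own scan, lasting roughly seconds to a minute, and carbon dots generally tolerate such exposure well. More decisively, the sixth tube receives no more excitation light before its reading than the first. Any bleaching would lower all six equally. An order effect would require the shared stock to be appreciably irradiated between preparations, which this procedure does not do.

Settling of the framework particles in the stock could change the amount delivered in each 10 µL. It would need to exceed pipetting scatter, roughly a few percent, to show, and ordinary resuspension before each withdrawal makes that unlikely. Lamp drift in a warmed-up instrument should be smaller still over such a short run, and the interspersed blanks, if they contain probe, would reveal either trend.

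The first three and last three tubes should therefore give essentially the same intensity at 457 nm, probably agreeing within a few percent as a rough estimate, with no systematic decline. Any quenching by putrescine relative to the probe-only blanks should be the same in both sets, and the check can run as planned.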